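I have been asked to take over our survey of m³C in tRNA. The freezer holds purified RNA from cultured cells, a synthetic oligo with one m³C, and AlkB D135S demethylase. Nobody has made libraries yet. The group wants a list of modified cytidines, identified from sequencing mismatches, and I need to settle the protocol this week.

What I need is a polymerase that gets past m³C and miscopies it. My instinct says sloppy HIV-1 RT, or RT-1306 because it handles m¹A. Yet neither reason concerns this base. ProtoScript II, for all its M-MuLV ancestry, crosses m³C readily and leaves a strong mismatch signal, so I will begin there.

I will spike in the oligo, attach the 3′ adapter, and demethylate two-thirds for two hours at 25 °C. The remainder becomes untreated replicates. Everything gets copied in the supplied buffer with 1 mM dNTPs and 10 mM DTT, for an hour at 42 °C and then 16 hours at 35 °C.

Support for this enzyme preference is narrow, and more magnesium might help the HIV enzymes. Attaching the second adapter to the cDNA will preserve stops, letting me judge any condition by mutated read-throughs over all spike-in reads reaching the site.

My provisional list will require 20 reads, 20% non-C calls and loss of at least half that rate with AlkB. Anything unfamiliar stays a candidate until confirmed another way.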